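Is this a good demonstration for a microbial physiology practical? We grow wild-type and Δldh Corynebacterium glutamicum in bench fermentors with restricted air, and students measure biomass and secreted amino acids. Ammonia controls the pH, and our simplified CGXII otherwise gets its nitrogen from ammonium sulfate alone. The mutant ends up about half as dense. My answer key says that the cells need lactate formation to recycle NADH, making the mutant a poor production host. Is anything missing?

You are missing a urea control. That growth deficit can largely disappear in CGXII containing urea, so these curves cannot establish a redox limit. Give replicate vessels of each strain either no urea or 5 g/L, filter-sterilised, under equal aeration and stirring. Urea may replace ammonia that a less acidic culture never receives, or help by releasing CO2. Support comes from one producer background, so try yours before class. Also have students shortlist hosts by product per gram of dry cells, since a sparse culture, once rescued, may perform best in fed-batch.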